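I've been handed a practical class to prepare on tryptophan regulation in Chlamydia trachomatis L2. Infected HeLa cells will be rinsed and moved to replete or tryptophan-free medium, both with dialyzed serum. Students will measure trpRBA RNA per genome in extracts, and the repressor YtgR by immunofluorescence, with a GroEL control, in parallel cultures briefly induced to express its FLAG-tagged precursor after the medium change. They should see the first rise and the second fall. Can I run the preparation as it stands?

Serum is the usual suspect for stray tryptophan, but ours is dialyzed. Then there's the reliance on one customary, fairly gentle stress. Any response needing a stronger one would sit at baseline, and the class would decide it didn't exist. That happens with polarity, the loss of downstream RNA, in ytgCR. This medium can induce trpRBA about 100-fold without producing it, whereas indolmycin or interferon-gamma does, probably by depleting charged tRNA more severely.

So is either of my endpoints out of the medium's reach? No, because nobody is measuring a 3′:5′ ratio. Derepression of trpRBA and reduced YtgR protein are both known to follow medium withdrawal in this strain, and they are all that the class has to show. I'll make up the two media and prepare the extracts and fixed cells as planned.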